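A flask of bacteria making the pigment pyomelanin can go on browning after its precursor, homogentisate, has almost gone. The precursor probably oxidises quickly, while its products keep joining into pigment. Anyone who waits for a deep colour before analysing the broth may miss it and propose the wrong pathway.

In general, a measurement postponed to let a result develop can lose a signal that exists only near the start.

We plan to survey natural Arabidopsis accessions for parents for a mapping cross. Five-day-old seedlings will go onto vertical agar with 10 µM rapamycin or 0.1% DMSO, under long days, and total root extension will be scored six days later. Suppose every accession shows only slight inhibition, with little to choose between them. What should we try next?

This survey also starts a process and waits days to inspect it, giving any early difference time to fade. The chemistry differs, but the timing matches.

| Part | Culture | Survey |
|---|---|---|
| Brief signal | Precursor | Slowed growth |
| What continues | Browning | Elongation |
| Late reading | Dark broth | Six-day total |
| False inference | Wrong pathway | No useful parents |

Unlike broth, a root retains its history, so the signal is diluted rather than erased. Inhibition of 30% for two days out of six would read as about 10%.

On solid medium, inhibition by 10 µM rapamycin can vanish in a day or two. The evidence is limited, and precipitation is a possible cause, so a higher dose may not help.

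- Mark tips at transfer and daily for six days.
- Divide each day's mean treated increment by that accession's control increment for the same day.
- Compare accessions in one window before the ratios return towards 1, probably the first two days.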